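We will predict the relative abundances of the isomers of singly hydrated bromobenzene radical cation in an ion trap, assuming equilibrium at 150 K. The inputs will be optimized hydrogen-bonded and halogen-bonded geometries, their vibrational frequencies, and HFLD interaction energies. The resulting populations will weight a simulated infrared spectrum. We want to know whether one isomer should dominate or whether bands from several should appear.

Populations depend exponentially on energy. At 150 K, RT is about 0.3 kcal/mol, so an error of that size in an isomer gap changes a ratio nearly threefold. The choice of Hartree–Fock reference affects interaction energies on this scale.

We will therefore take reference energies from unrestricted Hartree–Fock (UHF). Reusing the restricted determinant required for dispersion is unnecessary, and for this family it is less accurate on average, by roughly 0.3 kcal/mol with restricted open-shell orbitals (ROHF) and 0.7 with quasi-restricted orbitals (QROs). The preference of MP2 for ROHF will play no part in the choice.

For each isomer, we will calculate ΔE = E_UHF(complex) − E_UHF(ion) − E_UHF(water) + E_disp(QRO), with both fragments in the geometry and basis of the complex. We will use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation, because economical settings give about three times the error between the two bonding types. As precautions, we will omit PNO extrapolation and larger basis sets in HFLD.

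We will record ⟨S²⟩ for every complex and ionic fragment. A departure from 0.75 exceeding 0.2, which is an uncalibrated warning level, will prompt ROHF and QRO totals as well. UHF can perform worst under strong contamination, though little evidence supports this.

Regardless of spin values, we will compare all three references with basis- and PNO-extrapolated DLPNO-CCSD(T) for a representative isomer of each bonding type. We will also examine its local energy decomposition for large nondispersive correlation left uncancelled by triples, since HFLD contains neither.

Adding fragment deformation, zero-point and thermal terms will give free energies G, and each population will be proportional to its degeneracy times exp(−G/RT).

The spectrum will use UHF-based energies if they are accurate enough to settle which isomer dominates. A clearly closer restricted reference will replace UHF. If every reference misses, or a large nondispersive term remains, we will use full DLPNO-CCSD(T) throughout.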